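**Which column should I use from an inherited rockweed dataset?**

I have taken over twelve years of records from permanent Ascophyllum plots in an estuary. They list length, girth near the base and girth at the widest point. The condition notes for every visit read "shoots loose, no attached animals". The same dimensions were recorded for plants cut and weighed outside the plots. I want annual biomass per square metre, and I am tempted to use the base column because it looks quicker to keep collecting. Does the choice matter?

**Best answer**

A quick estimate from the base column would give you needlessly noisy masses, blurring changes you want to see. Expect something like twice the scatter on the log scale, which you can check with your weighed plants.

That price is worth paying where mussels colonise the canopy. Their shells exaggerate the widest girth in some years, and their threads bind shoots so that separating them causes breakage. A reading 2–3 cm above the holdfast lets you avoid the tangle.

Your notes, however, record loose shoots without animals at every visit for twelve years. The plants reliably form clean bundles, so use the widest girth as usual.

With length L and widest girth C, regress ln(mass) on ln(L × C²) for the harvested plants. For each plot plant, add half the residual variance to its predicted log mass and exponentiate. Total these values by plot and year, then divide by plot area. Carry on with the same tape technique and keep filling in the condition notes.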